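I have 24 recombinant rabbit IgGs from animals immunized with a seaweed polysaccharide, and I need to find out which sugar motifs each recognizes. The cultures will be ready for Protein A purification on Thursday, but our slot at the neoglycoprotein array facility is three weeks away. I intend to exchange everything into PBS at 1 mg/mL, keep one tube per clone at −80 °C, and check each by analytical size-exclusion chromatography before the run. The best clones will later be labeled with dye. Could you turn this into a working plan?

The most important change is to add trehalose before anything is frozen. IgG frozen in PBS alone can gain selective-looking glycan binding, probably through aggregation or partial unfolding. Your size-exclusion check can miss this damage, and adding stabilizer afterward cannot be counted on to repair it.

1. Neutralize the Protein A fractions immediately, since a few minutes in strong acid can cause similar artifacts. Follow with preparative size-exclusion chromatography into PBS if you can.
2. Process a rabbit IgG against a known protein in exactly the same way, as a control.
3. Measure concentrations before adding anything. Keep a little of each antibody unfrozen as a reference, and profile it early if the booking slips much.
4. Mix one volume of 1 M trehalose with four volumes of antibody. This gives 0.2 M trehalose and takes your IgG to 0.8 mg/mL. BSA at 1% also protects, but it would interfere with your dye labeling.
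5. Quickly freeze 20 µL aliquots, store them at −80 °C, and thaw each just once, in water.
6. Judge quality on the slide. Look at dinitrophenylated BSA, any Kdo trisaccharide and highly charged glycosaminoglycans. If the facility does not know its vulnerable spots, compare fresh control IgG with portions that you have repeatedly frozen in PBS or briefly acidified.
7. Favor hits shared by related glycans. Doubt those that track charge, need one linker or appear in the control. Set aside clones that bind only vulnerable spots, although this could lose a true binder of charged seaweed sugars. Retest valuable ones after preparative size exclusion or fresh expression, and confirm hits independently.

Evidence for this protection is limited to few antibodies and short-term freezing, so compare your thawed samples with their references. Trehalose competition is untested, so also store any suspected glucose binder with one volume of 10% BSA per nine of antibody, and compare the two.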